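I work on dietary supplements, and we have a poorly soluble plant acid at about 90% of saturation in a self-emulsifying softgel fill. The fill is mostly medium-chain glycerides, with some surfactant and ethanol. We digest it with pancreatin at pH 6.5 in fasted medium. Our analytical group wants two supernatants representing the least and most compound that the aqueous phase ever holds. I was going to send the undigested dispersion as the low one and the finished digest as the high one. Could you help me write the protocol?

A supernatant reading counts everything that stays suspended after spinning, including compound inside fine oil droplets. Your undigested dispersion may therefore be close to the theoretical maximum. Once digestion starts, much of the compound can sink as dense oil and precipitate, then partly return over the hour. Your proposed low could be the high, and the finished digest could miss both extremes. The essential change is to catch the early dip.

1. Run a pilot with your real loading and enzyme activity. Sample during dispersion and after 5, 10, 15, 30 and 60 minutes of digestion. Include an earlier time if you need the exact minimum.
2. In the main run, draw the high sample at the end of dispersion, right before the pancreatin goes in.
3. Draw the low sample when the pilot was lowest, or about 5 minutes after pancreatin if you cannot run one. Have lipase inhibitor waiting in the tube, because the mixture is changing fast.
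4. Spin both the same way, for example at 9,800 g for 15 minutes at 37 °C. Keep your pipette away from the compound-rich oil just above the pellet.
5. Assay some unspun mixture as well. Percent aqueous is 100 × aqueous concentration / total concentration, after correcting for added enzyme and titrant. Use absolute concentrations if you compare fills with different loadings.
6. Check before shipping that the high is near the total and the low is far below it. If not, return to the time course, since relabelling tubes cannot supply an extreme you never collected.

This timing comes from one acidic drug and its salts, so your pilot is the test of whether it holds for a plant compound. Also tell the analysts that these values include droplets and micelles, and need not reflect free compound or membrane flux.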